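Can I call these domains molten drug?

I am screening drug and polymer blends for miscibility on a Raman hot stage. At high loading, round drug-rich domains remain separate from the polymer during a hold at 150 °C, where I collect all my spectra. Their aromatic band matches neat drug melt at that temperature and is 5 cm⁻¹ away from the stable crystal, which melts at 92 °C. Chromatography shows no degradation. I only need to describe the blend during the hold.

You can. A melt-like band becomes ambiguous when droplets sit below the drug's melting point, as they usually do in a dissolution bath. There, an unreferenced polymorph may grow inside them with little change in band position or outline, and you would have to look for crystalline order separately.

You are measuring nearly 60 °C above the melting point of the stable crystal. Metastable polymorphs generally melt lower, and mixing with polymer tends to depress melting further. A hidden drug lattice is not a realistic explanation under those conditions.

Carry on with the ordinary assignment. Take spectra from several domains and the surrounding matrix, subtract the polymer contribution, and compare the remainder with your neat melt at 150 °C. Matching the temperature matters because heating itself shifts and broadens bands. Check that the domains persist through a longer hold, so that slow mixing is not mistaken for immiscibility. Then report a liquid drug-rich phase at that loading and temperature.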